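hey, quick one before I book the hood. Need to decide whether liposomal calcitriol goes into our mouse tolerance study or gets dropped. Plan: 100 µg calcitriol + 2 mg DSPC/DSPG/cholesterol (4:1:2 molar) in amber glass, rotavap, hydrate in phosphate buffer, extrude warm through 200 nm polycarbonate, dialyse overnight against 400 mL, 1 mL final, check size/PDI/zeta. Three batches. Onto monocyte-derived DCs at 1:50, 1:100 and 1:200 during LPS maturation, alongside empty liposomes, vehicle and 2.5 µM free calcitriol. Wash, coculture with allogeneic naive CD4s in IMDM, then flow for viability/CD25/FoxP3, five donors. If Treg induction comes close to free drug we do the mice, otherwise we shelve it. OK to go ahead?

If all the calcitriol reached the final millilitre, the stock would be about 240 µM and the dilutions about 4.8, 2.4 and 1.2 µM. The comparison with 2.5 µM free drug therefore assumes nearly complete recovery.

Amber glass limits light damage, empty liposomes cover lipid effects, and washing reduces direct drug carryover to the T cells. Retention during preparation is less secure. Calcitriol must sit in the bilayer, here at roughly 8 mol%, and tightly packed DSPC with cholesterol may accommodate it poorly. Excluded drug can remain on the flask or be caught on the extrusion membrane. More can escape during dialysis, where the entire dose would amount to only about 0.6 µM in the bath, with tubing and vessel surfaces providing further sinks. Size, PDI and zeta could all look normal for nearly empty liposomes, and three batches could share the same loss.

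What would such a loss do to the decision? If only a tenth remained, even the 1:50 dilution would supply about 0.5 µM, a fifth of the free control. That might alter the dendritic cells without being enough to induce FoxP3 in the T cells. Weak induction in all five donors would then look like a failure of liposomal delivery, and the project would be shelved for underdosing. Adding much more stock would also add much more lipid.

Make two changes before booking the cell work. Replace DSPC with unsaturated DOPC, whose looser packing should accommodate calcitriol better. Then measure calcitriol by reversed-phase HPLC before extrusion and after dialysis, and dose each batch by its measured content. Let the result decide the mouse study only if the liposomes actually supply 2.5 µM at a lipid dose the cells tolerate.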